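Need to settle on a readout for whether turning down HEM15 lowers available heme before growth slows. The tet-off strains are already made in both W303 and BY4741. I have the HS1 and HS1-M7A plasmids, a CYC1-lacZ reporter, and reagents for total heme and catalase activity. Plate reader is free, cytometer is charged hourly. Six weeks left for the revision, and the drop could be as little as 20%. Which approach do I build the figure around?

Build the figure around HS1 in W303, with sensor ratio and growth measured over the same doxycycline time course. W303 has functional HAP1, which keeps free heme low, so M7A is usually nearly empty and could miss your drop, while HS1 is roughly 70% occupied and has room to fall. BY4741's defective allele raises free heme, making M7A the right sensor there, but compromises CYC1-lacZ.

Spend week one on a plate reader pilot with 0, 0.1, 1 and 10 µg/mL doxycycline, sampling every two hours for 12 hours and again at 24. Keep cultures in log phase, with extra adenine to suppress ade2 fluorescence. Read washed cells at about 488/510 and 588/620 nm. Include a doxycycline-treated parent, 0.5 mM succinylacetone as the empty limit, and permeabilized, hemin-saturated cells as the full limit. Baselines vary, so read both sensors in untreated cells first and keep the one whose room to fall most clearly exceeds replicate noise.

Subtract a sensor-free knockdown at every point, because accumulating protoporphyrin fluoresces red and could mask the rise in green/red ratio. For the same reason, total heme by the oxalic acid method needs unheated blanks.

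A 20% heme drop may shift occupancy by only five points, so plan on about six biological replicates. If pilot scatter is comparable to the shift, fix your time points and pay for two or three cytometer sessions.

Confirm the key early time point with CYC1-lacZ, allowing for a lag because the enzyme is stable. Catalase is the fallback, and total heme belongs in a supporting panel, since it mostly reports protein-bound heme.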